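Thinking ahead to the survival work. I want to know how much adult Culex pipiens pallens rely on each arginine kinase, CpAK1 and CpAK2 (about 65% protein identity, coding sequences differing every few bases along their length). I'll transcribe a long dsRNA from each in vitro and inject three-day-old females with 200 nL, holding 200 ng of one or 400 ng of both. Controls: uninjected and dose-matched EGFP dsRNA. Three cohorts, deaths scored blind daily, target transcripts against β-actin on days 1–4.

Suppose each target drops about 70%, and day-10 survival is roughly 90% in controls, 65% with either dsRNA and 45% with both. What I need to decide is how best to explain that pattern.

The obvious reading is that both kinases support adult survival and neither fully covers for the other. Could one dsRNA be silencing both genes? That would generally require shared stretches of roughly 19–21 nucleotides, and differences every few bases leave essentially none. Protein identity doesn't drive RNAi, so each effect can be assigned to its intended target.

Each knockdown leaves 65/90, or about 72%, of control survival. Independent effects predict 90% × 0.72 × 0.72, or about 47%, for the combination, very close to 45%. The best explanation is that CpAK1 and CpAK2 make similar, roughly independent contributions to survival at this level of knockdown, with no sign of synergy.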